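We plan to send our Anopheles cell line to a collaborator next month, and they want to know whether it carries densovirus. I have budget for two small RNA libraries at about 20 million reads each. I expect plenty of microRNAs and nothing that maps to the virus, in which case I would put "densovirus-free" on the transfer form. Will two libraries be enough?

Spend some of that budget on RT-PCR, because even two excellent libraries could not support that wording. A stock can be positive for densovirus by RT-PCR and give no detectable densoviral small RNAs. This is known in Anopheles gambiae Mos55 cells, where another positive stock of the same line makes abundant viral piRNAs. Your microRNAs would show only that the libraries worked.

Take RNA from the stock you will actually ship. Leave one portion untreated, digest one with DNase I and digest one with RNase A, since densoviral DNA can come through an RNA extraction. Make random-primed cDNA, then amplify two viral regions and a ribosomal protein gene. Run a known positive, a no-template reaction and a reaction without reverse transcriptase alongside them.

Both viral regions should agree. Products that survive DNase and need reverse transcriptase indicate transcripts, while products that survive RNase indicate DNA.

Tell your collaborator that a confirmed positive is infected, whatever the sequencing shows. Put "densovirus not detected" on the form only after a negative RT-PCR with working controls.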